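**Interpreting a loss of binding**

Charge-scaled simulations are meant to tell us whether a protein site prefers magnesium or calcium. Reducing all charges by one customary factor describes magnesium acceptably but can make calcium bind too weakly, probably because real calcium keeps more of its charge when bound. The site acquires a preference that belongs to the settings.

Benchmarking stem-cell-derived lung cells against cells from tissue has a similar trap. The tissue cells need fibroblast companions, which push the derived cells away from their lung identity. Giving both the same companions makes them look less alike.

The mechanisms are unrelated, but each comparison imposes a choice that fits one subject better, then attributes the gap to the subjects.

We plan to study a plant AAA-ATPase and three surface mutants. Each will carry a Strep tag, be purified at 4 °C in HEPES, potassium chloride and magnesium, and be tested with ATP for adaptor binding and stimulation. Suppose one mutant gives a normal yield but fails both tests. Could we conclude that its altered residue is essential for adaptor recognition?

The imposed choice here, like the scaling factor or the fibroblasts, is purification without nucleotide. If that mutant tolerates it poorly, we would mark a dispensable residue as essential. Good yield is no protection, and the two assays share one preparation.

In another AAA-ATPase, omitting ADP during purification can both create apparent defects and conceal real differences, and a short exposure to ATP does not cancel this. The plant enzyme may behave similarly. We have no calibration standard or known best condition, so test both:

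1. Halve the cells for wild type and every mutant before lysis.
2. Keep one half nucleotide-free, and give the other 1 mM ADP through to the last column.
3. Repeat both assays at equal final ADP, using independent preparations and similarly purified wild type.
4. If either version binds, conclude that the mutant can bind. If neither does, attribute the defect to the mutation with more confidence. Report both.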